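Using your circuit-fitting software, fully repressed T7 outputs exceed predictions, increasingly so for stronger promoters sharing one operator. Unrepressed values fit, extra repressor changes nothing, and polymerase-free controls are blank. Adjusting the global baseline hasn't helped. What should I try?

Try a leak term proportional to each promoter's drive, x = T/K_A, where T is polymerase level and K_A is the promoter's activation constant. A global baseline adds the same amount to every construct, whereas T7 transcription that survives saturating repressor grows with drive. The blank controls rule out appreciable polymerase-independent background, and the lack of response to extra repressor argues against a shortage, provided its level really rose.

Use output = β + αx^m / [1 + x^m + (R/K_R)^n] + δx, where R is repressor level. Fix background β from your controls, share maximum α and fitted exponent m across promoters, and share K_R, n and δ across constructs with that operator arrangement. Get each K_A from unrepressed output at subsaturating polymerase. Keep δx outside the fraction, because leak keeps growing after ON saturates. Fit on a log scale so that the ON values don't swamp the OFF values. If your model setup doesn't expose this leak, you can represent it as a parallel, unrepressed production term linear in x.

As a quick check, plot background-subtracted OFF against x. A straight line through the origin supports one shared δ, and its slope is your starting estimate. If that doesn't settle it, consider these:

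- If the plot curves upward, the strongest ON values may be saturated, which hides their true strength. Repeat at lower polymerase induction and refit K_A.
- If OFF keeps falling with longer growth, you are seeing reporter made before repression took hold. Induce the repressor a few doublings before the polymerase, or model the carryover.
- If cytometry shows a small bright population, some cells may have lost the repressor or operator. Retest fresh, sequence-verified colonies.

The term is empirical, so validate by leaving out one promoter's OFF data and predicting it, then repeat at a second polymerase level. Use separate values of δ only if reproducible differences remain. If the leak is real and too high for your application, use a weaker promoter or less polymerase, or move the operator closer to the transcription start, recheck ON and refit K_R, n and δ.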